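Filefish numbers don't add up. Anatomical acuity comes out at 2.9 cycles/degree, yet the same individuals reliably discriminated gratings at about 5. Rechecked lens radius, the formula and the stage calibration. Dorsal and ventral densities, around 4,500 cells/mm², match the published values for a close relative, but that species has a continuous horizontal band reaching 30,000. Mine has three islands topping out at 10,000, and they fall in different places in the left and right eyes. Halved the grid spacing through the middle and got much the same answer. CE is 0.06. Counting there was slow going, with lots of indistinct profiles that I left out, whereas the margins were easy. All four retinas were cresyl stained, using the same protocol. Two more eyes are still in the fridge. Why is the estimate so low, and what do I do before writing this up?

You're almost certainly undercounting the streak, most likely because leftover vitreous blocked the stain. It can cling hardest along the central meridian, so a continuous band breaks into inconsistent islands while the margins count normally. Neither a finer grid nor a low CE protects against that bias. Acuity scales with the square root of density, so 30,000 cells/mm² instead of 10,000 turns 2.9 cycles/degree into 5.0.

To check, compare the gaps between islands with the margins under a 100x oil objective, focusing through the whole layer and tallying doubtful profiles separately. Truly sparse regions have well-stained, widely spaced cells.

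- If profiles remain pale or hazy, treat those areas as missing data. You can soak off one coverslip, rehydrate, restain and clear thoroughly, but remaining vitreous may block the stain again.
- If cells separate at different depths, crowding is the problem. Recount with smaller frames, counting each nucleus as it comes into focus.
- If they're dark and merged, differentiate further in acidified alcohol.

Keep both spare eyes in fixative or buffer with azide until you've looked. Then clean the vitreous from one without scraping the cell layer, recheck the meridian, and confirm even staining before counting. If crowding is the problem, stain it free-floating with DAPI and take confocal stacks across the band. Save the other for a second attempt, or transverse sections if the layers still won't resolve. These methods can include displaced amacrine cells, so apply consistent criteria and report them.

Hold off writing up the mismatch with behaviour, and accept the islands only if they recur in clean, evenly stained retinas. If the centre remains uncountable, report its density as a lower bound.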